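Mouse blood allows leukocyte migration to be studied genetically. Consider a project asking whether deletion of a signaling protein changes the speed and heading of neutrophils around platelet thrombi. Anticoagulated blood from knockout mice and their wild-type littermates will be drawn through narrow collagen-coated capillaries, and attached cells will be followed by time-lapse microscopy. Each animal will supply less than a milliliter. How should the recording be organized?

The usual economy is to form thrombi with blood and then film in buffer, which spares the sample and clears the image. Its flaw is that it may erase the behavior under study. In hirudinated human blood over collagen at low shear, healthy neutrophils crawl preferentially upstream, but washout at 200 s⁻¹ or stopping flow slows them and removes the bias. In mouse blood this is a risk to check, because the human effect cannot be assumed to carry over. If wild-type cells lost their direction, a real difference from the knockout could disappear.

Begin with wild-type blood, taking the complete human setup as a starting point. Coat with fibrillar type I collagen at 0.2 mg/mL for 90 minutes at 37 °C. Anticoagulate with hirudin at 525 ATU/mL, label cells directly in the blood, and record during continuous perfusion at 100 s⁻¹. Choose capillaries small enough for the sample to last.

Measure each cell's speed, its angle to the flow and its distance from the nearest thrombus. Compare those distances with random tracks of the same length and speed to distinguish real proximity from chance.

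Next, test the wash using a few wild-type animals. Divide each sample between two capillaries at the same shear rate and confirm an upstream bias. If there is none, establish what the cells normally do in flowing blood before judging any wash. At ten minutes, switch one capillary to buffer and the other to more whole blood. Compare speed and direction at matched times.

A decline confined to the washed capillary means that blood must stay. A decline in both suggests elapsed time or a disturbance from switching, which should be investigated. If neither declines, buffer is acceptable over the interval tested.

Compare the genotypes in buffer only when it preserves both speed and direction. Otherwise, record both in flowing whole blood.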